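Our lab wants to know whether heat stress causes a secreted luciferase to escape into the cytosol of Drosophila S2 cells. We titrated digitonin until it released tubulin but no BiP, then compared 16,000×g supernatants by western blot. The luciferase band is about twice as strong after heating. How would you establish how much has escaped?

Your luciferase travels through the secretory pathway, whereas your control, BiP, mostly stays in the ER. Transport vesicles remain in a 16,000×g supernatant, so altered trafficking could double that band without any escape. It only sets an upper bound on extracted free luciferase.

Centrifuge control and heated extracts at 100,000×g for 30 minutes at 4°C, checking that a vesicle marker such as fly ERGIC-53 clears. Test both supernatants with trypsin, with and without Triton X-100, because enclosed luciferase is digested only with detergent. Compare the conditions using the cleared, protease-accessible signal as a share of total luciferase.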